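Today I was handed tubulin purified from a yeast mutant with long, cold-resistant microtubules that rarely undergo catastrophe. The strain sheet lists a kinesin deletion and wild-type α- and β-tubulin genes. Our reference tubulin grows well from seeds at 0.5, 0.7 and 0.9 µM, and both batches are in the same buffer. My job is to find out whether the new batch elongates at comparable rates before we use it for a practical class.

That phenotype would concern me if the tubulin itself were mutated to favor assembly. It might then grow measurably only below the wild-type range, or need blending if dilution failed. But this strain lacks a kinesin and makes ordinary tubulin, so the standard assay applies.

I will run both batches unmixed at 0.5, 0.7 and 0.9 µM, repeat on separate days, and fit growth rate against concentration as v = kC − b. Comparing slopes and rates at matched concentrations will tell me whether the batches perform alike.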